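If the probe is fluorescent and it binds, the labelling must have worked. So a protein chemist would think. But when the intended cysteine is blocked by a disulfide, maleimide dye left overnight ends up on amines, and that probe can pass both tests. It takes peptide mapping to locate the dye.

Evidence that a reaction happened, you see, needn't tell you where the pieces went.

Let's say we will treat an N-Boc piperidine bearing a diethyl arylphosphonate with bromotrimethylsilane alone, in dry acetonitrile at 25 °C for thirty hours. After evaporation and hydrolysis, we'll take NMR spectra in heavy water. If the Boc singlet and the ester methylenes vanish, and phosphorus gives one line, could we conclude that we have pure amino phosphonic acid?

All those tests watch the intended changes, while a lingering reactive species is free to modify other sites. Our version of the stray dye is ethyl bromide, released from the esters, and it too can find an amine. The resulting N-ethyl compound has no Boc and no ester, and its distant phosphorus may look unchanged. We could be calling a mixture pure.

So look directly, in desalted material, for an extra 28 mass units and an ethyl methylene near 3.2 ppm. Room temperature and the absence of base don't rule them out. Because we generate this electrophile ourselves, prevention means catching it as it forms. Run the cleavage with 3-mercaptopropyl silica plus triethylamine, beginning with a small trial at three to four equivalents each of thiol and base.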